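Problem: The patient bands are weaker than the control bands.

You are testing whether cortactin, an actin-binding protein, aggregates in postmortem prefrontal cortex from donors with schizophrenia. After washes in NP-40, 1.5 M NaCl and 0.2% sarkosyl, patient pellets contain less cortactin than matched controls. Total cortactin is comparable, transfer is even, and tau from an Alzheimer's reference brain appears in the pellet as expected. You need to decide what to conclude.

First, find wash conditions that remove detectable actin from the pellet while keeping a known aggregate. Probe pilot pellets for both. Increase stringency if actin remains, and back off if the reference aggregate disappears. Expect to lose part of the aggregated tau.

Likely cause: Your present washes spare actin and probably the cortactin normally bound to it. Patients could have less of this abundant pool and more of a rare aggregated form, yet still give weaker bands. Recovering tau says nothing about whether functional cortactin was removed.

Remedy: Begin the pilot with the full sequence below, since extra sarkosyl alone may be inadequate. Use 50 mM HEPES, pH 7.5, stay at 0–4 °C and save every pellet.

1. Treat 10% homogenate with 0.5% Triton X-100 and pellet at 20,000 × g for 20 minutes. Resuspend and repeat once.
2. Switch to 130,000 × g for 45 minutes for all further spins. Wash two times in 1.6 M sucrose with 0.5% Triton.
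3. Resuspend in 1 M NaCl with DNase I (40 units/mL), magnesium chloride (20 mM) and calcium chloride (30 mM). After 16 hours, spin and rewash, omitting DNase.
4. Wash two times in 0.5% sarkosyl.
5. Take up the pellet in 8 M urea with 1% SDS.

Readout: Run total, mild and stringent samples for every donor. If the last are barely visible, score coded lanes as positive or negative and compare the proportions by diagnosis. Check whether positive donors have lower mild signals, both overall and within each diagnosis. With unchanged totals, this supports movement from a functional to an aggregated pool but does not establish it.

If no tissue remains: Report a possible reduction in cytoskeleton-bound cortactin, and state that aggregation is unresolved and might be greater.

Caution: Opposite results from the two preparations have been seen for only one protein, and the actin mechanism is an inference. Your three blots will test whether cortactin follows that pattern.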